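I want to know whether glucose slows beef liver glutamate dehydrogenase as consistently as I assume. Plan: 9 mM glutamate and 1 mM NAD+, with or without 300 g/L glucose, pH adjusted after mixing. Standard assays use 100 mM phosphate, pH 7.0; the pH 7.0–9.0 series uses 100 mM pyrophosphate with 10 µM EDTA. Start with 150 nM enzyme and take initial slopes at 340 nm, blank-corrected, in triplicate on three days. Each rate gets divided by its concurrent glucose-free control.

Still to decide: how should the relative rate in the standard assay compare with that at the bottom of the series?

The bottom of the series is pH 7.0, so I am comparing two measurements with the same pH, substrates, enzyme and glucose. What changes is phosphate versus pyrophosphate, along with a trace of EDTA.

My first concern is that the buffer could alter the enzyme's response to glucose. Glutamate dehydrogenase is allosteric and sensitive to anions, and pyrophosphate gives a considerably higher ionic strength at the same molarity. EDTA could also remove traces of inhibitory zinc. I would therefore not expect identical absolute rates. However, each rate is divided by a control in its own buffer, so anything that scales both rates equally cancels. To separate the ratios, the buffer would have to change the glucose effect itself, for example by switching the rate-limiting step or greatly raising the Km for glutamate. Glucose is uncharged, and at roughly 1.7 M it should act mainly through viscosity, water activity and protein hydration, which will be much the same in both buffers. A small interaction is possible, but I see no particular reason for a large one.

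I also wonder whether that much glucose shifts the pH differently in the two buffers, which would matter for such a pH-sensitive reaction. Adjusting after mixing deals with most of that. Pyrophosphate has a pKa in the region of 6 to 6.6, so at 100 mM it easily absorbs the few protons released during an initial-rate measurement at pH 7.0.

I expect the two relative rates to be about the same, with both below one if glucose slows the enzyme as assumed, even if the raw rates differ. I would keep the plan as it is. The shared pH 7.0 point already checks the buffer change, and any trend from pH 7.0 to 9.0 is measured within a single buffer.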